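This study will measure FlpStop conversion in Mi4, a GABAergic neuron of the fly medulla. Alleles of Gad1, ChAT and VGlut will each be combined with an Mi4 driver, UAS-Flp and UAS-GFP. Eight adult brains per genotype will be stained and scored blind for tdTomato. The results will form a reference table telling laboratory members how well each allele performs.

One might begin by averaging red-cell counts and listing one efficiency per allele. That would mislead, because an intact allele can label most cells of one type and none of another, apparently because the reporter is silenced along with its host gene. Each table entry will therefore name both locus and cell type.

**Predictions.** Mi4 uses Gad1, so that allele should label most cells. ChAT and VGlut should label few or none. These predictions extrapolate from limited evidence in cholinergic Mi1 neurons.

**Outcome.** Per brain, we will calculate the proportion of GFP-positive cells that are also red, a lower bound on inversion.

**Controls.** ChAT and VGlut, plus Gad1 if unexpectedly dark, will be crossed to nSyb-GAL4 with UAS-Flp, using stocks obtained at the start. An allele known to label Mi4 will be run concurrently.

**Decisions.** Patterned pan-neuronal labelling together with a successful Mi4 control validates a zero. A dark pan-neuronal cross implicates the stock or cross. A failed Mi4 control implicates driver, Flp or staining. Dark cells will be called uninverted only after sorting and orientation-specific PCR.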